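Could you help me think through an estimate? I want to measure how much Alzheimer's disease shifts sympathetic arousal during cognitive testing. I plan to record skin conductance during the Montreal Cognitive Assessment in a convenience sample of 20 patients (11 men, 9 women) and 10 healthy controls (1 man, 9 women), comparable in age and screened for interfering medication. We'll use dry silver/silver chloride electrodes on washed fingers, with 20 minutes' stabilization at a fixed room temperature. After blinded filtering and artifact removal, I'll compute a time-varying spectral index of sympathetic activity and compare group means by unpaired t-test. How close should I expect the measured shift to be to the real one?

Let's follow a participant through the session. They wash their hands, have the electrodes fitted and sit for 20 minutes. Moisture builds under the dry contacts, skin temperature settles and the arousal of arriving fades. Then the questions begin, and each challenge sends sympathetic bursts to the sweat glands, which respond within seconds. We are recording during the state we want, with interfering drugs already screened out.

Could it matter whose fingers these are? Men and women can differ in sweat output and reactivity, and our groups are 55% and 10% male. The bias is that 45-point gap multiplied by the sex difference in our index. If we take a rough sex difference of 0.2 to 0.4 standard deviations, we get a bias of about 0.1 to 0.2. To manufacture a disease shift of 0.8, we would need the sexes to differ by nearly 1.8 standard deviations. That is implausible for a measure on which they overlap widely, particularly if the index is normalized and so less sensitive to absolute sweat output.

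We might also worry that the minutes feel different to a patient, who struggles more and may take longer. That struggle is part of how the disease changes arousal during testing, so it belongs in our estimate, although we couldn't attribute the shift specifically to autonomic damage. Averaging the index over time keeps a longer session from simply accumulating more signal.

So we should expect the measured shift to be a reasonable estimate of the real one, limited mainly by sampling noise. With 20 and 10 people, the standard error is about 0.39 standard deviations, giving a 95% interval of roughly plus or minus 0.8. The likely sex bias sits well inside that. We can proceed as planned, using the nine women in each group as a coarse check.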